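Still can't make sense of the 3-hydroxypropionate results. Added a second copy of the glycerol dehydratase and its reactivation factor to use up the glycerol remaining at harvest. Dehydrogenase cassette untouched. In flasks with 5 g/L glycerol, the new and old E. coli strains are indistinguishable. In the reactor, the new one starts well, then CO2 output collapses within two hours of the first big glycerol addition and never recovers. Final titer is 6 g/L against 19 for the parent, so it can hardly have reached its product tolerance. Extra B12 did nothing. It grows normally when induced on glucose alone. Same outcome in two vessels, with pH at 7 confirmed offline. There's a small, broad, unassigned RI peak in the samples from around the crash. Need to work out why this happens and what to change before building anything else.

My best bet is 3-hydroxypropionaldehyde (3-HPA) poisoning. The extra dehydratase now outruns the dehydrogenase, so a large glycerol addition produces a toxic burst that 5 g/L in flasks cannot. The broad peak fits, since 3-HPA equilibrates with its hydrate and dimer. Even the parent's leftover glycerol need not mean too little dehydratase, because poisoned cells also leave substrate behind.

1. Test retained supernatants from both strains with the tryptophan/HCl colorimetric assay. A rise just before the CO2 collapse would largely settle it. 3-HPA disappears during storage, so repeat any negative on fresh samples.
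2. Reproduce the crash by giving dense, induced flask cultures 5, 20 and 40 g/L glycerol. Follow 3-HPA and viable counts for three hours, including the parent and a control without B12, which should be protected.
3. Check the oxygen trace. If it bottomed out before the crash, poor NAD+ regeneration probably slowed the dehydrogenase further. Hold it above 30%.
4. Replace boluses with continuous feeding, starting below the parent's consumption rate and keeping glycerol under about 2 to 3 g/L. Pause if CO2 drops while glycerol accumulates. Less B12 can also restrain the dehydratase.
5. Compare soluble dehydrogenase and its activity between strains, because the added genes may have reduced its expression.

If controlled feeding fails, return to the parent and taper its feed before harvest to clear the leftover glycerol. Any next build should increase dehydrogenase capacity. If the parent also accumulates 3-HPA, weaker dehydratase expression or a slower variant may help too. Test one in the reactor even if it only matches the parent in flasks, which can hide the benefit.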